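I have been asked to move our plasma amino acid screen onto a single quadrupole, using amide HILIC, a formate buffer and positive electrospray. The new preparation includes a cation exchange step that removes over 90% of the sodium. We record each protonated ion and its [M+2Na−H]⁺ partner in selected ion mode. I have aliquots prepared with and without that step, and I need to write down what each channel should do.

My first instinct is to write "lower" beside every sodium channel. But adduct area scales roughly as recovery × ionization efficiency × adduct fraction, and sodium suppresses ionization in the source whichever analyser follows it. Removing most of it can restore efficiency while leaving plenty to form adducts.

I will therefore add a channel for the sodium formate cluster at m/z 226.95 and sort my analytes around that band. For polar amino acids eluting after it, I will predict larger [M+2Na−H]⁺ areas. I will predict smaller ones only for the earliest, least polar compounds, such as phenylalanine, leucine and tryptophan. Valine may stay level.

The evidence for this pattern is thin and the explanation unproven, so I need my own check. I will compare absolute areas between preparations, keeping adducts and protonated ions separate. Then I will infuse labelled analytes after the column while injecting each extract and a solvent blank, and plot 100 × (extract signal / blank signal) − 100. A less negative value after cleanup, at the analyte's retention time, would show relief from suppression.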